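Some programs predict how RNA folds by examining two related sequences together. Trained on diverged relatives, such a program can call too many base pairs when given identical sequences. It has probably learned that conservation indicates pairing, and now sees conservation everywhere. Any calibrated rule risks treating unfamiliar cases as though they were its training examples.

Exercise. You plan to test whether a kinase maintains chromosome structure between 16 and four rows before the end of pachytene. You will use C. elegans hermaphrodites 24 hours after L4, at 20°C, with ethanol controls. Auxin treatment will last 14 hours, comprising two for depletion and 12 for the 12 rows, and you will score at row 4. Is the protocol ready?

Solution. An hour per row is also a calibrated rule, and will project its source onto whatever it is given. Its training examples are labelled nuclei averaged from meiotic entry, and its unfamiliar input is later pachytene alone. The analogy gives no direction for the error, but these nuclei are known to be slower. Those scored would lose the kinase only around row 11, leaving the mid-pachytene part of your question untested.

Revise the timing by region. Nuclei leave the transition zone at about 1.2 rows per hour, but cross rows 20 to 12 at 0.79 and the remainder at 0.57. Your first four rows take about five hours and the next eight take 14. With depletion, allow 21 hours. Check each segment by photoconverting Dendra2-H2B nuclei and tracking them for ten hours on auxin, or else include 18-hour and 24-hour treatments.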